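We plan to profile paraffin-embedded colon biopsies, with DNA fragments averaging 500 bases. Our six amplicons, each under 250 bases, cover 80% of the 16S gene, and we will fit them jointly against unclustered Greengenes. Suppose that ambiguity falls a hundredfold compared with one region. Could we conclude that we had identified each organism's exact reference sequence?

Fragmentation is the obvious worry, but your amplicons are comfortably shorter than your fragments.

Look instead at the task of picking one entry from a crowded catalogue after reading only part of it. A single neighbour that differs only in the unread part prevents identification, however many others you eliminate. Here Greengenes supplies the neighbours, and the missing fifth of the gene hides their differences. A fall from 2,000 candidates to 20 is hundredfold, so your conclusion would overstate what you know.

Even without errors, six such regions single out only about 40% of unclustered Greengenes sequences, against about 21% for V4. Run in silico PCR on the whole database, allowing two mismatches per primer, and group entries that agree at all the bases your reads cover. Claim an exact sequence only where the entry stands alone. Report the rest as groups, giving each organism's effective number of candidates.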